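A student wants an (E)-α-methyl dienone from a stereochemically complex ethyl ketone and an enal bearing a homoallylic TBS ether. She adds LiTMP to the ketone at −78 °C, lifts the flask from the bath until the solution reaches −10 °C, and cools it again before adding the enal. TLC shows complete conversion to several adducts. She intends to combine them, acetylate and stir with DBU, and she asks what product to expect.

The telling detail is that the enolate reached −10 °C before the enal went in.

**1. Can she count on obtaining only the E alkene?**

She cannot. Although E is more stable, DBU elimination does not necessarily funnel every adduct to it. Complex ethyl ketones enolized with LiTMP above −30 °C can end up near 3:1 E/Z, and neither renewed cooling nor more DBU is a dependable remedy. One unproven explanation is that warming changes the enolate and thus the proportions of aldol diastereomers, which eliminate with different selectivities. She should prepare to separate isomers or start again.

**2. How should she run a fresh batch?**

She should add LiTMP (2 equivalents) dropwise to a 0.05 M THF solution of the ketone at −78 °C. After 30 minutes comes the decisive change, a 20-minute hold at an internal temperature no higher than −50 °C. She then returns to −78 °C, adds the enal (1.5 equivalents), and quenches with aqueous bicarbonate 2 hours later.

The chromatographed, pooled adducts receive acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. The acetates then receive DBU (35 equivalents) in THF at room temperature overnight. Each of these two reactions ends with pH 7 buffer and purification, and the overall yield should be around 60–65%. She should keep the TBS ether, since a benzoate there could eliminate to a triene, and avoid remote acetates or carbonates on the ketone.

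**3. How can she tell whether the change helped?**

She should take small warm and cold runs through elimination and integrate their crude β-vinyl signals. The E dienone normally appears downfield, around δ 7.0, and an NOE between its α-methyl and γ-proton confirms it. This check matters because the 3:1 figure rests on limited experience with a saturated aldehyde and is only a planning estimate for enals.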